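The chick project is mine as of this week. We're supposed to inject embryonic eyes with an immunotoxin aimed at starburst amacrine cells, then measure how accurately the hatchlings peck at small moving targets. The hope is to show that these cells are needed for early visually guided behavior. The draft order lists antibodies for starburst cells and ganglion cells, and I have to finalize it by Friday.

What would those two antibodies tell me? They would show that the target is gone and that the output neurons are mostly there. A much broader lesion can pass both tests. In the central retina of developing ferrets, a starburst immunotoxin takes out horizontal cells just as severely as starburst cells, with most ganglion cells left and an antibody that stains selectively. Chick embryos are a different system, so I shouldn't presume either a clean lesion or an identical one.

I need to see every layer, then. I'll section treated and saline eyes, count starburst, ganglion, horizontal and photoreceptor cells at matched eccentricities, and measure thickness. Calbindin and calretinin are the important additions. They label several kinds of neuron, so I'll pick out horizontal cells by their location at the outer rim of the inner nuclear layer.

Even complete counts won't tell me which missing cells make a bird peck badly. I'll reword our aim as the effect of immunotoxin treatment on pecking accuracy, and add calbindin, calretinin and a photoreceptor marker to Friday's order.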